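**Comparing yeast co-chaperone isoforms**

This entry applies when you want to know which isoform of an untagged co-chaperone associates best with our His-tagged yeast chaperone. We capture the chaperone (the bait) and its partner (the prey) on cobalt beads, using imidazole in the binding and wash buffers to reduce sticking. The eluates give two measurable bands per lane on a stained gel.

1. **Fix the bait input, bead volume, washes and fraction loaded.** The comparison rests on equal input because the eluted bait band may be an unreliable reference. Imidazole removes some bait, and bound prey can reduce that loss.

2. **Run bait alone, and every isoform alone at each dose.** The first shows baseline retention, and the others measure sticking to beads. Use several doses if possible, with independent replicates to cover handling variation.

3. **Convert bands to pmol.** Put standards of each protein on the same gel, since proteins stain differently.

4. **Subtract the background.** Bound prey = prey recovered with bait − prey recovered without bait. If you need a per-bait figure, divide by the amount of bait added.

5. **Compare at matched doses.** Relative binding = bound test isoform / bound reference isoform.

6. **Plot recovered bait separately, including bait alone.** This is the decisive check. If recovery shifts consistently with dose or isoform, do not divide by it. A better binder that retains more bait gets a larger denominator, which hides part of its advantage. A twofold difference in bait recovery would turn a fourfold difference in prey into a twofold one. If recovery matches bait alone within random scatter, division is reasonable and may reduce noise. Check every new pair, because neither the cause nor the frequency of this effect is established.

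7. **Calculate the comparison both ways.** This shows how much your conclusion depends on the denominator. When prey affects retention, the prey-to-bait ratio describes only the composition of what stayed on the beads.

8. **Confirm with another capture method, such as biotinylated prey on streptavidin.** Bound prey reflects both complex formation and survival through washing, so it is semiquantitative and should not be reported as an affinity. The size of the difference may change between formats.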